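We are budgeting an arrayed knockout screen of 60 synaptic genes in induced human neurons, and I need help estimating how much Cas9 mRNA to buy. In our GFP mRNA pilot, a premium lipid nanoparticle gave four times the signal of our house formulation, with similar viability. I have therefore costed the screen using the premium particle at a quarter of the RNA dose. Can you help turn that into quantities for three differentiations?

Your quantities depend on editing per dose, which the pilot hasn't measured. Particles that excel with a short GFP transcript can fall behind when they must supply both a long Cas9 transcript and a guide. The house formulation might even edit twice as well, leaving your screen full of false negatives. Such reversals are sparsely documented, and there is no factor for converting brightness into editing.

Fund a small comparison first. Package Cas9 mRNA with one chemically modified library guide, in equal masses, in both formulations. Give 20,000 neurons 125 ng total RNA in 100 µL, and also test a quarter of that dose, with three or more wells each. Sequence around day 14 and calculate the premium-to-house ratio of mean indel fractions at each dose, recording viability too. Repeat with newly made particles and another differentiation. If batch variation covers the gap, take the gentler or cheaper option.

Then budget Cas9 mRNA as half the total RNA dose that edited adequately, multiplied by all treated wells across your three differentiations, plus preparation losses.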